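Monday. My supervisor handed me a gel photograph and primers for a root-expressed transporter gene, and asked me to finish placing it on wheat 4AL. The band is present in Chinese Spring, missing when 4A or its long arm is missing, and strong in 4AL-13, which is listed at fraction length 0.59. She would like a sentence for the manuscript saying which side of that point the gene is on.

The arm is settled, but I cannot write "proximal" yet. This line carries a small subtelomeric segment as well as the inner part of the arm, so the same band could come from a gene beyond about 0.85. Running the sample again would not distinguish the two locations.

What I need is DNA from independent lines with breaks farther out. I will request one just past 0.59 and at least one more, or preferably the full set, since this is for publication. An inner gene has to appear in all of them. If it disappears from lines that supposedly keep more chromosome, I will confirm those blanks and assign it distally from their pattern. I will include our other 4AL markers to work out the order of the breaks, since closely spaced published values may be reversed.

Meanwhile I can search the assembly. Homoeologues on 7AS and 7DS would be a warning, because the end of 4AL came from 7BS. For today, the manuscript can say only that the gene is on 4AL.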